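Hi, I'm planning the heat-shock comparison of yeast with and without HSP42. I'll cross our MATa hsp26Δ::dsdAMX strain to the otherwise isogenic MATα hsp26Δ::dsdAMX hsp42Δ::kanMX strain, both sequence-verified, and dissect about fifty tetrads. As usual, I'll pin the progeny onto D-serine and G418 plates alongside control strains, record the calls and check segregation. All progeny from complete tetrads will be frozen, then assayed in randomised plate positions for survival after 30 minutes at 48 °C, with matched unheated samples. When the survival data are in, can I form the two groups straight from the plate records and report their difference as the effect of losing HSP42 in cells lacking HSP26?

Scoring by drug resistance works when each marker identifies one allele unambiguously. Here both parents carry hsp26Δ::dsdAMX, so every spore should lack HSP26 and grow on D-serine. Only the HSP42 deletion carries kanMX, so G418 resistance should segregate 2:2 and define your two groups directly. Your control strains will show whether either plate is failing to discriminate.

The MX cassettes share promoter and terminator sequences, which could let them recombine and separate a marker from the deletion it is meant to report. That matters most during transformation, when an incoming cassette can replace a resident one, but your parents are already sequence-verified. Ectopic conversion in meiosis is rare, and it would generally appear as a D-serine-negative spore or abnormal G418 segregation, both of which you already score. False tetrads would often be exposed by the same segregation check, and an occasional miscall would barely shift groups of up to a hundred segregants each.

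The other requirement is that nothing else affecting survival travels with kanMX. The parents are otherwise isogenic, and any unnoticed unlinked variant will be distributed across both groups. Mating type is on a different chromosome from HSP42, so it assorts independently too. Using complete tetrads gives you equal groups of matched siblings, and loss of these small heat-shock proteins is not expected to compromise germination enough to make that a biased subset. Randomised positions deal with uneven heating, while matched unheated samples account for differences in starting density and baseline viability.

I see no appreciable risk of misassignment or confounding beyond what your routine checks already catch. Go ahead as planned, form the groups from the plate records, and report their difference as the effect of losing HSP42 in the hsp26Δ background under your heat-shock conditions.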